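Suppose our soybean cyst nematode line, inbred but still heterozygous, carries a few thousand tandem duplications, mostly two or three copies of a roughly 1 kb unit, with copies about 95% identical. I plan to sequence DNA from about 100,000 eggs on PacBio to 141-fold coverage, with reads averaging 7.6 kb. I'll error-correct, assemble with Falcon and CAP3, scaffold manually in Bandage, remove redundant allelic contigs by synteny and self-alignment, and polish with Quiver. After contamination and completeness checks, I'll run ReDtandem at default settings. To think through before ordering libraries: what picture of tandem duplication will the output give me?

The output should give a broadly faithful picture: a few thousand tandem duplications, dominated by arrays of two or three copies with units around 1 kb. The count will be approximate, but the overall abundance and size distribution should come through.

The main thing to weigh is whether assembly would collapse the copies before ReDtandem ever sees them. Collapse is likely when an array is longer than the reads and its copies are too similar to tell apart. My arrays are only about 2–3 kb long, against reads averaging 7.6 kb. At 141-fold coverage, roughly 80 to 100 raw reads should cross a typical array with unique sequence on both sides, or about half that number per haplotype. Even after losses in correction, that is ample to establish copy number directly. The copies also differ at about 50 positions per kilobase, well above the residual error in corrected reads and the polished consensus.

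Heterozygosity could work in the opposite direction, with two alleles being retained as apparent duplicates. However, uncollapsed alleles usually appear as separate contigs or graph bubbles, which the synteny and self-alignment step is there to remove. A true tandem array sits within one contig, supported by spanning reads, and will survive the removal of a redundant allelic contig. An occasional mistaken join would hardly affect a total in the thousands. Where copy number varies among the pooled eggs, the assembly will show one version of that locus.

ReDtandem finds neighbouring repeated segments from DNA self-similarity, so kilobase units at 95% identity are suitable targets whether or not they contain genes. Some boundaries will be imprecise, and rare long, nearly identical arrays may be shortened, but neither changes the dominant pattern. I can order the libraries as planned.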